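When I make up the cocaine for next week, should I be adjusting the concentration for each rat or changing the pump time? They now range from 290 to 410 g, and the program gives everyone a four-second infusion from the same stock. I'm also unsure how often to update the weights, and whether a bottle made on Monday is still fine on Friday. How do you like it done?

I'd keep one stock and change the pump time, since your lightest rat currently gets about 40% more per kilogram than your heaviest.

- Set seconds to 4 × weight in grams ÷ 350, assuming the stock gives your target dose at 350 g. That spans 3.3 to 4.7 seconds. Keep cue duration and timeout fixed.
- Weigh daily and update the program at least weekly.
- Monday's bottle is fine on Friday if made in sterile saline, passed through a 0.22 µm filter into a sterile vial, and refrigerated in the dark. Draw aseptically and let syringes reach room temperature.

Individual concentrations are better only if infusion speed matters to your question or the program can't vary time. Record the changeover date, since the lightest and heaviest rats may shift their responding.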